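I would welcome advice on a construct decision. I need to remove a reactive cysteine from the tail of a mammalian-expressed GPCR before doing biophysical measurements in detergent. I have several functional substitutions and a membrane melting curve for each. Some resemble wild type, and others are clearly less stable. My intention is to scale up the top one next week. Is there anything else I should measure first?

Purify a little of every functional mutant, plus wild type, and choose by stability in your final detergent. Your membrane winner could lack a palmitate that matters only after extraction, while an apparent loser could purify almost as stable as wild type.

Match ligand and cholesteryl hemisuccinate across samples. Heat at around 40–42 °C, adjusting until wild type decays measurably, and transfer timed aliquots to ice. Measure G protein activation, subtract background, and rank by the fraction of starting activity retained.

Identify the acylated residue by tandem mass spectrometry, because melting curves cannot reveal it. Digest wild type and mutants with trypsin or chymotrypsin, omitting reduction and alkylation to protect the thioester, and look for 238.23 Da added to cysteine. A negative result does not prove absence. Keep the mapped cysteine and the N-terminal glycosylation sites, then test your choice for the full duration and temperature of your experiment.

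This advice rests on one receptor, so the frequency of reversals is unknown. Comparing your two rankings will show whether you have one.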